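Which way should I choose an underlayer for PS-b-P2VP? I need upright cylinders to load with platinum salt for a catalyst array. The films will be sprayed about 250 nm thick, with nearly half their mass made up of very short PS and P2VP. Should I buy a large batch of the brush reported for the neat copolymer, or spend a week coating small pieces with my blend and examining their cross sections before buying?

Spend the week. Brush rules for neat copolymers can give the wrong orientation in thick electrosprayed PS-b-PMMA rich in very short homopolymer, where cylinders lie flat on a brush expected to stand them up. That outcome may not carry over to PS-b-P2VP, but it is a risk worth checking before a large purchase.

Begin with the reported brush composition, using your real blend, thickness and anneal. Determine orientation by GISAXS and cross-sectional SEM, and try other compositions if needed. Buy the brush on which the cylinders stay upright across the entire depth.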